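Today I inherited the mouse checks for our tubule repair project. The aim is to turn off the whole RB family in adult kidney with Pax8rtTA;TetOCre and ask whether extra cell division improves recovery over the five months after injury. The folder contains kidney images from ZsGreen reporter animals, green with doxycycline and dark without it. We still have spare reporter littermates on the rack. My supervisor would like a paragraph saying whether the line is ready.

A quick approval would mistake a dark kidney for a mouse with no recombination anywhere. This line can look tight in a target organ, as it does in oviduct, while thymic epithelium recombines without any doxycycline. Those events are permanent. With the RB family off, E2F is released, Foxn1 rises and the thymus expands, so our animals could suffocate well before five months.

I therefore need to pick organs by asking where RB loss would be harmful, on top of where Pax8 acts. Untreated thymus comes first. I will age-match about six undosed and six dosed reporters and harvest thymus and kidney from all, adding the reproductive tract in females. On keratin-stained thymic sections, my score will be green keratin-positive cells over total keratin-positive cells, which keeps thymocytes out of the denominator. Little is published on this, so I want our own figure.

Labeling would mean trying the actual mutants, dosed and undosed, with breathing checks and with thymus weights and histology against Cre-negative littermates through our endpoint. If they develop overgrowth, I will recommend validating another driver.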